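A nearly empty gel tempts the reader to say that a wound fluid contains few peptides. If the fluid was filtered in urea alone, that is premature. Adding a suitable surfactant or acid beforehand reveals many more, probably by freeing them from material that the filter holds back.

An apparently emptied hormone store in a molting crab invites the same haste. The hormone-rich parts of the organ are easily lost in dissection, especially at that fragile stage, so a low yield need not mean secretion. Either measurement reflects both what was present and how much could be retrieved.

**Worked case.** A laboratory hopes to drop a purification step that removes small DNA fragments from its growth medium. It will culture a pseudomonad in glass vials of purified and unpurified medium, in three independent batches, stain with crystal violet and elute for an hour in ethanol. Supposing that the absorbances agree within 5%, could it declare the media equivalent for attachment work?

The difference between the media could affect retrieval as well as amount, and opposing changes in the two can cancel. Ethanol, like urea, may free only part of the target. The unpurified medium resembles the molting stage, since it is the condition in which more may be missed: small DNA fragments make some pseudomonad biofilms retain extra dye. The laboratory could therefore approve a medium that increases staining. So far, it could claim only similar amounts of ethanol-extractable dye.

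Close agreement cannot exclude unequal dye remaining in the vials. Elute those same vials for an hour with an equal volume of 10% acetic acid, and read at 570 nm. If colour persists, repeat for all groups. Use standards in each solvent to convert the readings to dye mass, and add the fractions. Call the staining equivalent only if the confidence interval for the difference in totals excludes any change large enough to matter.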